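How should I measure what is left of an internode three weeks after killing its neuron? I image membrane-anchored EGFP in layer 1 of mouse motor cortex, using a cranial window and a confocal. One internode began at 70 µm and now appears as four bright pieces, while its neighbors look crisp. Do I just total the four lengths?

Measure it with two-photon excitation at 920 nm, using settings that reveal faint membrane on axonless sheaths. Your pieces may be joined by thin strands that confocal misses, so totaling them probably exaggerates loss. Crisp neighbors offer no reassurance, since only affected sheaths dim. Trace pieces and strands together, omitting only lost ends and empty gaps exceeding about 1.5 µm, and report 100 × current length / 70 µm. Take future baselines by two-photon too. The error's size is unmeasured, so check it by imaging this internode and its neighbors both ways during one visit.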